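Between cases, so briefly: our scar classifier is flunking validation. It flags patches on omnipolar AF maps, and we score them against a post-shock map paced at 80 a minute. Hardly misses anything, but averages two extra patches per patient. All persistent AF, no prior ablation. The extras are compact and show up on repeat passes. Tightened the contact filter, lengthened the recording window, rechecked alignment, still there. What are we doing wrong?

I'd suspect your reference map. Pacing at 80 can miss tissue that only loses voltage near AF rates, so compact, reproducible extras may well be real. In the next few cases, compare them with a normal neighbouring patch after cardioversion.

- Test rate first. Map at 600 and 250 ms, pressure permitting, with the same pacing site and settings and 1:1 capture. Failing that, try 300 ms or extrastimuli 20 to 30 ms above refractoriness, though these may miss patches. Disproportionate voltage loss, fractionation or delay supports hidden substrate.
- Pace from a second site, since one direction can conceal abnormalities.
- If both look normal, review the AF signals for recurring collision or very rapid activation, and rescore using only organised beats.

Collect the slow maps first, because you may reinduce AF. Score patches as fixed (below 0.5 mV at 600 ms), functional (low only at 250 ms) or unconfirmed (normal at both). Reappearing doesn't prove fibrosis or justify ablation. If you only want dense scar, lower the AF voltage cutoff and validate on fresh patients.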